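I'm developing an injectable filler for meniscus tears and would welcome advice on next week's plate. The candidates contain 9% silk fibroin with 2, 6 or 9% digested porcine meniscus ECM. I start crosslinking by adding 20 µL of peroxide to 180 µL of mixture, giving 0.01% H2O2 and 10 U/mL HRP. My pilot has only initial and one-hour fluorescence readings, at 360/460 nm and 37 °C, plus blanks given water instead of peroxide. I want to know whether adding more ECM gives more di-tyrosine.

Add wells of 2, 6 and 9% ECM without silk, give them both HRP and peroxide, and follow them from the first moments. Expect their fluorescence to sink for something like ten minutes before recovering slightly. This loss grows with peroxide dose, so water blanks cannot reproduce it, and two endpoint readings merge it with the gain you want.

1. **Fill the plate.** Include silk alone, all three blends and all three ECM levels in replicate, with identical reagent doses. Add ECM lacking HRP to monitor drift.
2. **Read early and often.** Measure before peroxide, straight afterward and no more than five minutes apart until the curves plateau.
3. **Set the baseline.** Your addition is a tenth of the final volume, so use the first reading after it as F(0). Then F(t) − F(0) gives S(t) for silk and B(t) for blends.
4. **Locate the trough.** For each ECM concentration, tmin is the time when the averaged ECM-only curve is lowest. Ten minutes is only a guide, based on a single ECM source. If no trough appears, use F(0) as usual.
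5. **Zero ECM there.** For each well, take E(t) = F(t) − F(tmin) from tmin on, and tabulate D = F(0) − F(tmin). Any earlier crosslinking remains hidden.
6. **Compare with the sum.** Graph each B(t) beside its S(t) + E(t). A surplus might arise from silk protecting the background or bonding with ECM, and these readings cannot decide between them. For that reason, do not treat blend minus ECM as silk's share.
7. **Test your ranking.** The true loss inside a blend is unknown, so add the matching D to each plateau as a rough check. If the trend with ECM content changes, report it as unresolved.

Before choosing a filler, confirm mechanically that it sets, because a brighter well need not contain a stable gel.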